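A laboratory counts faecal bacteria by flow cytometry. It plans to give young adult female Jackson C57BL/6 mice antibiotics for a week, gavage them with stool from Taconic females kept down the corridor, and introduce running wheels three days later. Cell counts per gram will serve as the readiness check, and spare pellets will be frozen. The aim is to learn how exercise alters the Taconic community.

**1. What would a hasty reading of normal counts get wrong?**

It would mistake regrowth for engraftment. Bacterial numbers can recover within days even without a transfer, whichever instrument counts them. Gavaged mice need about a week to resemble donors, so the wheels would act on an unfinished community.

**2. How can the schedule be kept?**

After antibiotics and a day of plain water, house each recipient continuously with one untreated, age-matched Taconic female. Expect a donor-like community in about a day. Sequence pellets on days one and three, looking for donor variants gained and native variants lost. Compare them with both untreated colonies and an antibiotics-only group. Stability after less than two weeks together is unknown, so keep sampling and handle donors alike in all groups.

**3. Could the colonies simply swap roles?**

That needs its own pilot, following donor and native variants for four weeks. Despite antibiotics, gavage can establish a community one way and fail the other way. Co-housing has not been shown to overcome this.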